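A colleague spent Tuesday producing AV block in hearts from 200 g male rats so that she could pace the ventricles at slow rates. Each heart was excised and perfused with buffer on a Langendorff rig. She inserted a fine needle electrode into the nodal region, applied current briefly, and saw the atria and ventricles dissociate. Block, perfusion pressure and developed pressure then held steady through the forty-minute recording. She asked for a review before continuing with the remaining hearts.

An energized needle is hazardous in survival surgery, where it sticks, tears the myocardium on removal and can make the rat bleed to death. There, a polished 0.8 mm blunt tip resting between the fat pad and aorta is preferable, although labs differ and a local pilot is needed. These hearts are isolated and perfused with buffer, so there is no animal to bleed. Her needle gives block for as long as she needs, in a stable preparation. She should carry on, confirming dissociation at the end of each recording as usual.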